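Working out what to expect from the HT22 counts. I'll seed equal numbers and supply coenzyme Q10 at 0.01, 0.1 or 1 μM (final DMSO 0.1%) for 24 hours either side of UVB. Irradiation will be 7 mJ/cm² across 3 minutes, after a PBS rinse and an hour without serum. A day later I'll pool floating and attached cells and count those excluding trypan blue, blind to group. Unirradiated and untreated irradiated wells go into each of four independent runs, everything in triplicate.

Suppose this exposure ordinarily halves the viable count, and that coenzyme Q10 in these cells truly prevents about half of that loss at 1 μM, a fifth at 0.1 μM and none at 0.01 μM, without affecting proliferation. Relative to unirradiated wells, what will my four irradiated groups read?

Let's put the unirradiated wells at 100. UVB takes us down to 50, so there are 50 points available to rescue. Preventing a fifth of that loss gives us back 10, and preventing half gives us back 25. Since proliferation is unaffected, we have no extra growth to add.

Now suppose we ended up with the wrong answer while both controls looked fine. What could they have missed? If the untreated wells get no solvent, neither control sees the DMSO that arrives with the coenzyme Q10. At 0.1% we have about 14 mM, and DMSO does scavenge hydroxyl radicals, so we could be crediting its protection to the compound. Solvent stress could push us the other way.

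How big would that have to be? To mimic even our middle dose, DMSO would need to prevent a fifth of the loss. But UVB does much of its damage through direct absorption by DNA, which scavenging won't stop, and DMSO must compete for hydroxyl radicals with far more concentrated cell constituents. This concentration is also generally well tolerated, so a ten-point shift either way is unlikely. We would notice it, too: all three doses carry the same DMSO, so the inactive 0.01 μM group effectively serves as a vehicle control and would separate from the untreated irradiated wells.

We might also wonder about dead cells disintegrating before we count them. That would inflate percentage viability, but we're comparing absolute numbers of dye-excluding cells, floaters included, so vanished cells correctly register as losses.

So, relative to unirradiated wells, we should read about 50% for UVB alone, 50% with 0.01 μM, 60% with 0.1 μM and 75% with 1 μM coenzyme Q10.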